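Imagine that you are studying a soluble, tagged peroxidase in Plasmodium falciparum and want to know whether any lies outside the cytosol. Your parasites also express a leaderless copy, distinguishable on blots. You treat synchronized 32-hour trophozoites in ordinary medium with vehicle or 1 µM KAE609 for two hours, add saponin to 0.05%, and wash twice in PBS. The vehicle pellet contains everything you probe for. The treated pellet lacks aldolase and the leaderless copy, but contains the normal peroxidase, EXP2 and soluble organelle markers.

A hasty reading of such a pellet can mistake slow-to-escape cytosolic protein for organellar protein. That happens when someone picks around 10 nM from a growth curve, or settles for 100 nM because aldolase has disappeared. Other enzymes can need 1 µM before they clear, which is why we normally run both higher concentrations beside vehicle.

But notice what you have. You used 1 µM, and the cytosolic form of this very peroxidase left completely. Incomplete release does not explain your band, so the straightforward interpretation holds. Let us work through it.

First, confirm that the pellets, dissolved in 2% SDS, were loaded as equal parasite equivalents, and choose an unsaturated exposure.

Second, read the controls. Aldolase stayed with vehicle and left with drug, so the parasites were responsive and the saponin lot worked. Had it stayed in both, you would have investigated stage and detergent before touching the concentration.

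Third, look at the soluble organelle markers. Their retention tells you that the compartments kept their contents, something a membrane protein like EXP2 cannot establish.

Fourth, measure the normal peroxidase and EXP2 in each lane, subtracting background. Divide peroxidase by EXP2, then divide the treated value by the vehicle value. That is the retained fraction, and it needs no adjustment for trapped cytosol.

Fifth, repeat with independent cultures, as for any quantitative blot, and report evidence for an organellar or membrane-associated pool. You have no reason to increase the drug.

Finally, if you want to name the compartment, you need a microscope. With a fluorescent tag, settle extracted, unfixed parasites on poly-lysine and view them beside organelle markers within about fifteen minutes. Mitochondrial and apicoplast fluorescence can survive this treatment. Your original question, however, is already answered: some of this peroxidase is not free in the cytosol.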